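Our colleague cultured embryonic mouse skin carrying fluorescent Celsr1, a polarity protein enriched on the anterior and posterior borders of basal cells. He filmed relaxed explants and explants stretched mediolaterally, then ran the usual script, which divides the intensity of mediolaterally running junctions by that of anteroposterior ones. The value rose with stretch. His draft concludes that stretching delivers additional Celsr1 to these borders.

The conclusion needs another analysis. Stretch turns borders towards the mediolateral direction, so those already rich in Celsr1 can enter the numerator simply by moving.

He should return to individual cells and fit border intensity as m + a·cos2θ + b·sin2θ, with θ = 0 along the anteroposterior axis. The essential step is to convert each fit to an amplitude, A = √(a² + b²), before any pooling. Pooled coefficients would again reward cells for pointing the same way.

The revised figure should show A, dA/dt and mean border density for equally staged, identically imaged explants, with confidence intervals across embryos. A separate panel should show misalignment, |½·atan2(−b, −a)|. Permuting intensities within cells will estimate the noise floor.

If misalignment falls while the amplitude curves agree, the draft should report reorientation with no detectable extra enrichment. Work on myosin has given mixed answers and may not transfer to Celsr1, so he should also check directly whether lengthening borders gain density faster than their relaxed counterparts.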